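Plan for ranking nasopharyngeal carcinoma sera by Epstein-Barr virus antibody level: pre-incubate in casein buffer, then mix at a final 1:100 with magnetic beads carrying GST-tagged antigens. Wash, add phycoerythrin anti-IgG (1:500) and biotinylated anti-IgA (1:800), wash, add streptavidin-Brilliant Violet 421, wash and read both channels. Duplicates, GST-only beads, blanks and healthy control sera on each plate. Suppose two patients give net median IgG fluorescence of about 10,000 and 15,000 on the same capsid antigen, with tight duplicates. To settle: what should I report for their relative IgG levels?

Dividing 15,000 by 10,000 assumes that both sera lie on the same proportional part of the response curve. A 1:100 dilution suits IgA, but capsid IgG is abundant in nasopharyngeal carcinoma and is likely to approach saturation of the beads. Sera differing tenfold could then read similarly.

The order could also reverse. Washing removes free antibody before detection, making a classical hook effect less likely, but concentrated serum can still suppress signal through crowding, complexes or complement deposition. Capsid IgA also competes for antigen, and its level differs between patients. These effects therefore do not cancel in a ratio. Suppression of just over a third in the lower-reading serum would reverse the ranking, which is plausible here. Tight duplicates reproduce such bias, while GST beads, blanks and weaker healthy sera do not reveal it.

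Report only that both are strongly IgG-positive at 1:100, with relative levels unresolved. Neither a 1.5-fold difference nor the rank is established. Retest at 1:1,000, 1:10,000 and, if needed, 1:100,000, then compare dilution-corrected values against a titrated reference serum where the curves fall in parallel. A signal that holds steady on dilution indicates saturation, and one that rises indicates suppression.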